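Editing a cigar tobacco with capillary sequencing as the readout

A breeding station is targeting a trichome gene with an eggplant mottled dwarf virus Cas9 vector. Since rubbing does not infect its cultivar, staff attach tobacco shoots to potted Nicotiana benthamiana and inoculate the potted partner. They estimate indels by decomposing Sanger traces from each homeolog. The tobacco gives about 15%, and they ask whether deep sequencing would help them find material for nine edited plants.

The tobacco in these plants is the scion. That position looks favorable, since a growing shoot draws on the phloem, but it tends to give only about a third of the editing obtained in a tobacco rootstock. A better sequencer would measure the same poorly edited tissue more precisely.

The station should rebuild the plants under containment with tobacco below, retaining its leaves and axillary buds. An N. benthamiana scion is inserted, healed for seven days, and then inoculated with fresh sap. Young symptomatic tobacco leaves are collected about a week after infection reaches them. More extensive rootstock infection is the likely explanation for the gain, but evidence is sparse, and traces from both arrangements will show whether it holds in this cultivar.

Whichever instrument measures it, leaf editing overstates recovery about twofold, apparently because uninfected cells form shoots more readily. The number to regenerate is therefore the number wanted divided by half the leaf frequency. If the new leaves read 45%, that is 9 ÷ 0.225 = 40, with extra for chance.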